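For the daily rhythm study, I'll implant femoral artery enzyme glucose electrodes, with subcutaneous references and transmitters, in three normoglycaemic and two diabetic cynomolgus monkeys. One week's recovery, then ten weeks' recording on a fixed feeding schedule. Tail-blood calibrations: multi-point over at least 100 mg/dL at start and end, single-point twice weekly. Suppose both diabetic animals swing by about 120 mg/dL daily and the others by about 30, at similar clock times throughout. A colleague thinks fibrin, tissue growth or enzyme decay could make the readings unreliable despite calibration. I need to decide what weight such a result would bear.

The useful comparison is between the timescale of sensor deterioration and that of the signal. Fibrin and tissue growth can restrict glucose diffusion, while enzyme decay reduces sensitivity. These changes generally develop over days to weeks and tend to flatten or delay a response. They offer no good mechanism for a rise and fall recurring at the same clock times for ten weeks. Flowing arterial blood also avoids much of the encapsulation that affects subcutaneous glucose sensors, and a significant clot would more likely cause a sustained drop or erratic trace.

Calibration error could still affect amplitude, because single-point checks cannot separate a change in slope from a change in offset. However, turning a true 30 mg/dL swing into 120 would require a fourfold gain error in both diabetic animals, or comparable suppression in all three controls. That error would have to persist throughout while escaping both the multi-point calibrations and the twice-weekly checks. A rough residual error of 10–20% would leave swings of about 95–145 and 25–35 mg/dL, which remain far apart. Comparing initial and final slopes, and early and late daily profiles, will show how much deterioration actually occurred.

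Body temperature does cycle daily and affects enzyme electrodes. At roughly a few percent per degree over one or two degrees, though, even an uncorrected effect would be around 5 mg/dL in a normal animal and 10–20 mg/dL in a hyperglycaemic one. That is too small to explain a 90 mg/dL difference.

The result would therefore bear substantial weight as evidence that these two diabetic monkeys have reproducible daily glucose excursions about four times those of the three controls, with similar timing. Fouling and decay qualify the exact amplitudes without undermining that finding, and the plan can proceed. The pattern should be described as a daily rhythm under scheduled feeding, since it includes responses to meals.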